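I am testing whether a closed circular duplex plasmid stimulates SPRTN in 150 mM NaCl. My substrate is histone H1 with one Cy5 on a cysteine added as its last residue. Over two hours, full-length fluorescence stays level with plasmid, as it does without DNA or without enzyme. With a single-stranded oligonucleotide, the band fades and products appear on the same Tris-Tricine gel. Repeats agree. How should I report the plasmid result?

Most people would compare the full-length band with the controls and report no detectable activation, and that is right here.

A steady band can mislead when H1 is detected with an antibody or an internal or N-terminal dye. SPRTN sometimes removes only about 2 kDa from the C-terminus, leaving a protein that runs in nearly the same place and still gives a signal. Your dye, however, is on the last residue. That cut would separate it from the protein and dim the band, so hidden C-terminal clipping does not explain your result.

Subtract background, divide each full-length intensity by its time-zero value, and plot the repeats alongside both negative controls and the single-stranded reaction. Show whole lanes in the figure. There is no reason to fit a decay to a flat trace or to redesign the substrate.

State that this plasmid did not detectably stimulate H1 cleavage over two hours at 150 mM NaCl. Keep those conditions in the claim, since other DNA lengths, topologies or salt concentrations may behave differently.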